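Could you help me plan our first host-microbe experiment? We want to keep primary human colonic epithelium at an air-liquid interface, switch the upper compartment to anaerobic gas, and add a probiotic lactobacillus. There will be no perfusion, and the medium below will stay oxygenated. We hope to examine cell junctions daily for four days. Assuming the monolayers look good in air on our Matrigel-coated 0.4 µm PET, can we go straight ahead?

Change the support and shorten the experiment. Good appearance in air is misleading here. Sheets on 0.4 µm PET develop damaged patches once the gas is anaerobic, and most cells die or detach within a day with even Lactobacillus rhamnosus GG.

Use 8 µm PET with a thin collagen I film beneath the Matrigel. Prepare the membrane with plasma, 3-aminopropyltriethoxysilane and glutaraldehyde to anchor the collagen, gel the collagen on it, and dry it at 40 °C for at least 5 hours. Rinse, mount on an oxygen-impermeable insert, disinfect, rinse again, and coat with 1% Matrigel. Larger pores alone will not do, since the cells fail to reach confluence without the film.

Allow six submerged days and four at the aerobic interface, retaining growth factors through both interface stages. Start with 1,000 colony-forming units in 100 µL, and keep bacteria-free controls on matching supports.

The sheet survives a second day after washout and reinoculation, with more cell death, and longer culture appears to lose viability. Examine your junctions on day one, and make day two your last.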